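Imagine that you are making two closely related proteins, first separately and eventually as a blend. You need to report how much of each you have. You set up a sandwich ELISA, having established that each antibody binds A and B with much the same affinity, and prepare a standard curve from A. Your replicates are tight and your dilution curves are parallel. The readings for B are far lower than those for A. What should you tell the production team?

An assay specialist would notice that B was read against A, and that the antibodies were only tested separately. Your detector has to bind protein that is already captured. Capture can change distant domains, and glycosylation may affect access. The evidence on mechanism is thin, but errors of around fourfold are possible. A constant bias preserves precision, linearity and parallelism, so you must measure its size and direction yourself.

Tell production to wait while you calibrate each protein against itself. First, purify some of each, using the same host and process as your samples, and measure concentration independently, for instance by A280. Everything else depends on this.

Second, run both dilution series on one plate in sample matrix. Fit four-parameter logistic curves and check parallelism.

Third, calculate the response factor, r, as apparent concentration against A divided by known concentration.

Fourth, read each protein from its own curve. You may rescue old readings by dividing by r, provided it is constant across dilutions. Share a standard only when r is acceptably close to one.

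Fifth, check recovery of known additions at about five levels over several days. If you cannot obtain standards, compare the samples by stained-gel densitometry. Change production only if the difference persists.

The blend also demands specificity. If you lack a target-specific antibody, capture both proteins, mask the unwanted one with an unlabelled antibody, wash, and add a labelled detector that recognizes both. Your blocker must remain on the unwanted protein, leave the target quickly, and compete with the detector. Some detectors escape blocking, so screen the complete capture, antigen, blocker and detector series by biolayer interferometry. Titrate the blocker until the unwanted protein alone reads blank, then confirm target recovery at several mixing ratios. If no available antibody distinguishes the proteins, blocking cannot work.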